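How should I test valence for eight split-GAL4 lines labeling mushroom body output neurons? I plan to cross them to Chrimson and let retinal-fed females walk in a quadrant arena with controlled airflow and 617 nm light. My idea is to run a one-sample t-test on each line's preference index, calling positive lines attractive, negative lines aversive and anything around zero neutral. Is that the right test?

**Best answer:** Test each line against empty split-GAL4 crossed to the same Chrimson stock. Under your conditions, those control flies are reproducibly attracted to red light. Neutral neurons can therefore look attractive in your test, and a line at zero may be driving avoidance. Empty conventional GAL4 is no substitute, because it lacks the attraction.

Interleave the control with your eight lines in the same arena, matching rearing, retinal and illumination. Use groups of 20 females aged 3–7 days. Light two opposite quadrants, then swap. Calculate PI = (flies in light − flies in dark) / total flies, averaging the last five seconds of both lit periods for each group.

Report ΔPI = mean line PI − mean control PI. Its standard error is √(s₁²/n₁ + s₂²/n₂), with s the standard deviation and n the number of groups. Correct for eight comparisons.

Confirm hits with other drivers, expression checks, and runs of line and control with and without retinal. For now, add the empty split-GAL4 cross and replace the one-sample tests with comparisons against it.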